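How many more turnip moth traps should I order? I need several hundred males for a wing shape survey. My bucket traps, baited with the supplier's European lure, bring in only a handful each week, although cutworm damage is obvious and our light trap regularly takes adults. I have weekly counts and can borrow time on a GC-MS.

Check the bait first, because even established regional lures can miss the local pheromone. Eastern spruce beetles, for instance, can come several times more readily to their own blend (MCOL and seudenol, with spruce terpenes) than to the standard frontalin-based lure.

Collect volatiles from your calling females, identify them by GC-MS, and copy their proportions. Compare that blend, the same blend without its best-known component, and your current lure in randomized blocks. Your moths may well need that component, so let the counts decide. Then divide your target by the winner's catch per trap.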